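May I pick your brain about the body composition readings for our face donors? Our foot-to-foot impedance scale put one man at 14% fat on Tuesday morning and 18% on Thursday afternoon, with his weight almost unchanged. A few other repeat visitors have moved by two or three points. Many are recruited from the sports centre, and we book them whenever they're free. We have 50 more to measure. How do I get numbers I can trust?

Measure everyone in the morning, before food and exercise, because those swings are almost certainly water. The scale estimates fat from electrical resistance, mostly in the legs, which shifts with training, sweating, meals and time spent upright. Four points would be about 3 kg of fat in a 75 kg man, which he hasn't gained in two days.

With your recruits, recent exercise is the likeliest culprit, followed by time of day, food and drink. Book a fixed window, say 8 to 10 am, after an overnight fast, with no hard exercise or alcohol for 24 hours and no caffeine that morning. Ask them to drink normally the day before and empty their bladder on arrival. If mornings are impossible, require four hours without food and catch them before training. Put the rules in the booking reminder and rebook anyone who has just worked out.

Check the settings too. Many scales have an athlete mode that can move the result by several points, so see whether his two visits used the same mode, height and age. Have one rule for choosing the mode, and record raw impedance if it's shown. Use clean, dry bare feet and a hard floor, and have people stand for five minutes first.

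Before booking the 50, measure five people twice in a row on each of three mornings. Back-to-back readings should agree within about half a point, and different days within one or two. Poor immediate agreement points to foot contact or the scale, so clean the electrodes and change the batteries. If it stays noisy, use skinfolds taken by one trained person, which the sports centre may be able to arrange.

Even consistent readings can be several points off an individual's true value, especially in athletes, so use DXA if absolute accuracy matters. Remeasure earlier donors where you can, retaking their photographs at the same visit, and check that your results hold without the rest.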